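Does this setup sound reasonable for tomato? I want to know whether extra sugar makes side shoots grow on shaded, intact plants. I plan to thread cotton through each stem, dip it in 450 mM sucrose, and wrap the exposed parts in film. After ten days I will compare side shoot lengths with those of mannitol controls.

Try your wicks first. In rose, sugar at 300 mM or more crystallizes along even protected cotton as water evaporates. Tomato may have a different limit, and whether crystals reduce delivery is unsettled, but they would make a lack of growth hard to interpret.

Run a few plants for ten days at 450 mM, alongside 200 mM sucrose controls. Unwrap each wick and inspect it end to end. If it is clear, keep your setup.

If you find crystals, feed through the rachis, the central stalk of the leaf at your target node. Remove all but the two leaflets nearest the stem and immediately put the cut tip in a supported 1.5 mL reservoir. Keep it submerged, and feed the mannitol controls this way too. This works in rose, though it isn't proven to deliver more than a wick.

Inspection can't tell you how much sugar arrives. Whichever route you use, supply about 3% of the sucrose as ¹³C-sucrose and sample stems on days four and eight. Accept a negative result only if enrichment exceeds that of plants given water by the same route.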